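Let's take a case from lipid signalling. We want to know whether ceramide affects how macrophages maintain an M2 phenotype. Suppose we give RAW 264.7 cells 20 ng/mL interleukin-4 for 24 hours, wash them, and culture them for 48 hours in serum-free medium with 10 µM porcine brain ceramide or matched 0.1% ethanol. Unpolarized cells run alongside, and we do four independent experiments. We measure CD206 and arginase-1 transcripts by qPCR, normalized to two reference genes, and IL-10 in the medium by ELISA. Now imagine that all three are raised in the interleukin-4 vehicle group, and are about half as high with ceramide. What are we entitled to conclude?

We can conclude that, under these conditions, ceramide weakens the maintenance of M2 markers in RAW 264.7 cells, provided the roughly twofold difference is consistent across our four experiments.

The unpolarized cells show that interleukin-4 induced the markers and that they were still raised two days after its removal. Because we added ceramide only after polarization and washing, it cannot have interfered with the initial induction. The vehicle group shares the ethanol, the serum withdrawal and the time for markers to fade, so we can attribute the additional fall to the lipid.

Ceramide can promote apoptosis, so we should ask whether we are simply seeing fewer cells. Losing half the cells could halve IL-10 in the medium, but it would not halve CD206 and arginase-1 relative to two reference genes, because the reference transcripts would be lost too. For death to explain everything, it would have to remove the most polarized cells preferentially, or leave survivors so damaged that both markers fell against both references. That calls for substantial toxicity, whereas brain ceramide consists of long-chain species that enter cells poorly and are generally much less toxic at 10 µM than the short-chain analogues used to induce apoptosis. Heavy losses would also be apparent in our RNA yields. The similar fall in two normalized transcripts and a secreted protein is most simply explained by reduced expression per cell.

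We would therefore report that 10 µM ceramide, given for 48 hours after polarization, roughly halved CD206 and arginase-1 transcripts and IL-10 accumulation relative to vehicle. We have not measured M1 markers, so we would describe this as a partial loss of the M2 phenotype, without claiming a switch to M1.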